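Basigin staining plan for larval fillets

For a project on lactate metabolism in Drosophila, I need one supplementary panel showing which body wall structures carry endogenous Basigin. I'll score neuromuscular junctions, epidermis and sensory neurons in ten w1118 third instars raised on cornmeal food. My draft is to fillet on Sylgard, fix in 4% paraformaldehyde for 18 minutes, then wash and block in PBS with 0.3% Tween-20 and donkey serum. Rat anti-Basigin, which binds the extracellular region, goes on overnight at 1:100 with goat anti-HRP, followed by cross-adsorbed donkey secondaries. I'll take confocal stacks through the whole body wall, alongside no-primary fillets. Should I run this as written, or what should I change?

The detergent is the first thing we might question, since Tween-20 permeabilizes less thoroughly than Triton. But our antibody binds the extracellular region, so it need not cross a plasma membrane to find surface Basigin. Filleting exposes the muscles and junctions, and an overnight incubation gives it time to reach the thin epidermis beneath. Our only control is the no-primary fillet, though, and it cannot tell us whether a dark tissue really lacks Basigin. We are assuming that the epitope stays equally recognizable in all three structures after fixation. Eighteen minutes of paraformaldehyde is routine, and reasoning gives no warning of an exception here.

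There is one, found for this antibody by experiment rather than deduction. When fixation comes first, neurons and junctions tend to stain while the epidermis shows nothing specific, yet epidermal cell borders label when the antibody meets living tissue. Masking by fixative is possible, but the cause is unknown and the evidence only qualitative. Bright neurons therefore cannot vouch for their neighbors. Our extracellular epitope allows live labeling, and a few fillets stained in each order would expose the discrepancy.

Let's label before fixing, to avoid a likely false negative in the epidermis. Apply anti-Basigin at 1:100 in detergent-free saline for 15 minutes at room temperature, rinse three times in PBS, then fix for 18 minutes. Continue with Tween-20, anti-HRP and secondaries, keeping a few fixed-first fillets for comparison.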